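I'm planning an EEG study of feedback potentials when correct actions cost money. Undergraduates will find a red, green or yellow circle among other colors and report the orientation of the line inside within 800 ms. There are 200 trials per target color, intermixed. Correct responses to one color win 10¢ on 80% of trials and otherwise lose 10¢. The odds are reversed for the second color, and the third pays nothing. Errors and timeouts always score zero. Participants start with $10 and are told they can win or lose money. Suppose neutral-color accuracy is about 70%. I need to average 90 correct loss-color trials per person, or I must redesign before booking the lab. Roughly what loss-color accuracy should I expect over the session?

Ninety correct trials out of 200 requires 45% accuracy. A correct response to the loss color is worth minus 6¢ on average, while an error or timeout costs nothing. The obvious forecast is that participants learn to fail on purpose, sending accuracy well below the requirement. At 70% correct, that color would cost them $8.40 over the session.

If I redesigned on that basis and the collapse would never have happened, the likeliest reason would be that people keep doing the task they were given. To profit, they must notice which color loses, realise that errors are a permitted escape, and interrupt a practised response in time. They are told only that they can win or lose money. Colors are intermixed, the loss color sometimes pays, and the winning color sometimes loses. Gains and losses also roughly cancel, so no steadily draining balance prompts a rethink.

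That explanation looks strong. Neutral accuracy of 70% under an 800 ms deadline implies a demanding search, leaving little time for weighing whether to answer. Finding the target and reporting its line is the same habit on every trial, and being correct is satisfying in itself. Learning that a color is bad need not produce deliberate errors, and a color associated with money may even attract attention.

Two hundred exposures should let some participants discover the trick, and withholding a response is easy once they do. But the average has considerable room. If a quarter stopped responding to that color halfway through, while everyone otherwise scored 70%, the mean would still be about 61%. Reaching 45% would take roughly seven in ten quitting at halfway. Fatigue should already be reflected in the neutral figure.

I expect about 65% loss-color accuracy over the session, or roughly 130 correct trials per person before artifact rejection, and would book the lab without redesigning. I would watch accuracy by color and block in the first few participants. I am fairly confident the average will clear 90, though an occasional individual may not.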